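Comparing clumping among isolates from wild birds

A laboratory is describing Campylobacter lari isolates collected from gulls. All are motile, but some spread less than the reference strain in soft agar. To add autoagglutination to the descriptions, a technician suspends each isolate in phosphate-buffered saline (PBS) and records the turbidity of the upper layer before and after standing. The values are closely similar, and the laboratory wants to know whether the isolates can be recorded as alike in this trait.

Equal settling establishes similarity only in the liquid tested. In C. jejuni, both PBS and plain Mueller-Hinton broth can conceal a partial defect that becomes visible at 24 hours when the broth contains 0.002% Tween-20. The basis for this recipe is narrow, and its usefulness in C. lari must be checked by trying all three media together.

For each isolate and medium, prepare three glass tubes holding 5 mL at an OD600 of 1.0. The detergent tubes each receive 10 µL of 1% Tween-20. Include the reference strain and, if available, an aflagellate control. Read the uppermost 1 mL immediately, then after 24 and 48 hours of undisturbed standing in air at room temperature. Percent autoagglutination equals 100 × (initial OD − later OD) / initial OD.

Base the comparison on the 24-hour value, because slowly clumping cells may eventually settle just as far. Confirm differences with fresh cultures under fixed conditions, and report each medium. Any claim about the flagella themselves requires direct counts by electron microscopy.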